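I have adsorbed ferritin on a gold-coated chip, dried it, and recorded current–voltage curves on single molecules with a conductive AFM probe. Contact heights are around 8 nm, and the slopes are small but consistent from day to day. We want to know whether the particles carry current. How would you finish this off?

First measure insulating and conducting reference particles across a range of heights, keeping your substrate, probe type and settings. Leakage can imitate conduction up to about 20 nm, far past tunnelling range, however consistent the curves. Labs disagree, and some see much lower limits, so check yours.

Plot the zero-bias slope against the tip's contact height above the gold. Credit ferritin only with slopes above the height where the insulator reaches noise while the conductor stays high. If 8 nm falls short, report current that cannot be separated from leakage.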